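Read quickly, a forest score of 40 on a consensus land cover map means 40% forest. It may instead mean that the source maps disagree. Because disagreement scatters the score among classes, a species recorded in poorly classified country can seem to dislike almost every habitat.

A wide halo around a bacterial colony on oil-sprayed agar invites a similar slip. It suggests powerful surfactant, but also reflects how far the substance spreads. A potent producer can be underrated, probably because its peptides are too insoluble to move far. Each number blends two properties, and only an additional measurement can separate them.

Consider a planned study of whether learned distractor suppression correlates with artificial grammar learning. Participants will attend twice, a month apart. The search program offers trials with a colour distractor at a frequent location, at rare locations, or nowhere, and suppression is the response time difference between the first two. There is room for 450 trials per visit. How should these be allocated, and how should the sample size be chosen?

Both decisions rest on a difference score that has more than one source. The amount by which an effect is reduced depends partly on how large it was, so susceptible individuals look accomplished. Attentional capture is mixed into suppression as map agreement is into cover, or spread into halo width. Any association between capture and grammar learning will leak into the result in the same direction, and a larger sample will only make it more convincing.

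The allocation must therefore pay for the additional measurement. One reasonable division is 200 frequent, 100 rare and 150 distractor-absent trials. Estimate capture as rare minus absent time, and test whether the grammar correlation survives adjustment, preferably in a hierarchical model of all three conditions.

For sample size, note that the expected correlation cannot exceed the square root of the product of the two reliabilities. As a matter of experience, suppression's retest reliability can approach zero once extreme participants are removed. Pilot both visits, estimate reliability with and without bivariate outliers, and check that the study remains feasible at the lower figure.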